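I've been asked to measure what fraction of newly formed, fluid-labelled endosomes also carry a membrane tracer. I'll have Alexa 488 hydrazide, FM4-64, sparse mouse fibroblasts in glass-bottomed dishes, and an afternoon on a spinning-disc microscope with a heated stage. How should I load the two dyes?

I'm comparing two externally applied probes, so their arrival times matter. If something in the way holds one back, its absence can pass for biology. That's the probable trouble in Chara, where a brief warm pulse leaves many endosomes with one label, as though they had been sorted. There I'd load both dyes for 45 minutes on ice, letting them cross the wall before uptake resumed.

But that explanation depends on a wall between medium and membrane. Fibroblasts are animal cells, and in sparse culture their upper membranes face the medium directly. Both dyes will be available essentially as soon as I add them.

I'll therefore use the ordinary short warm pulse. I'll premix the dyes in medium at 37 °C, apply them for about ten minutes, rinse and image promptly. For each cell, I'll report double-labelled puncta as a fraction of all Alexa-positive puncta.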